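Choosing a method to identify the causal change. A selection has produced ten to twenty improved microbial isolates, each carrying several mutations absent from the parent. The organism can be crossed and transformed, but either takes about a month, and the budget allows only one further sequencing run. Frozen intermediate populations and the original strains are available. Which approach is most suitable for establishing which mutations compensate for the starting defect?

I would use bulk segregant analysis, followed by reconstruction of the best candidates. Crossing tests all of an isolate's mutations at once, whereas rebuilding each could mean dozens of constructs.

First, assay the starting defect directly in every isolate, because better growth may reflect ordinary adaptation to the culture conditions. Choose three to five with convincing correction, covering different recurrently mutated genes or pathways.

Cross these in parallel to a compatible strain carrying the original defect, so that all progeny inherit it. Score the progeny for correction and pool about 50 to 100 rescued and a similar number of unrescued segregants per cross. Meanwhile, if time allows, take a few independent wild-type lines through the original selection to reveal ordinary adaptation. Sequence all the barcoded pools in your one run at 50x to 100x, including the mating partner, one clone per wild-type line and their ancestor. In a haploid, a single causal allele should approach 100% in the rescued pool and be scarce in the other, while unlinked passengers stay near 50%. Keep individual segregants so that PCR genotyping can separate linked candidates.

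Then introduce each leading allele into both the defective parent and the wild type. A compensatory mutation should correct the defect, whereas a general adaptation benefits both similarly. Allow two to three months overall.

Go straight to reconstruction if the corrected isolates converge on one or two genes or a pathway expected to counteract the defect. Recurrence alone is not enough, because even a gene mutated in every isolate may be a general adaptation, especially if selected wild type also acquires mutations in it. Save the frozen intermediates for targeted genotyping, since passengers rise alongside causal mutations and timing alone cannot separate them.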